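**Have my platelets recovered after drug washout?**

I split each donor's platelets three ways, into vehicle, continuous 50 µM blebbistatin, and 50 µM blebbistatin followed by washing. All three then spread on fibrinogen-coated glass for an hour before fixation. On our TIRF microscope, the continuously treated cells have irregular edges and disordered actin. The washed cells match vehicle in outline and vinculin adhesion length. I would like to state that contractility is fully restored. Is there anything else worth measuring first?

**Best answer**

Yes, measure the packing inside the bundles and adhesions. Your images show that strong inhibition has gone, but a micromolar or so of leftover drug could cut traction roughly in half and leave outlines and adhesion lengths looking normal. Mild inhibition mainly loosens the internal organisation, which ordinary TIRF cannot resolve.

Repeat the experiment with an extra arm at 3 µM blebbistatin, so you know what a partial defect looks like in your hands. Process a donor's arms in one staining batch, and hold acquisition settings and blinking correction constant.

Devote one set of coverslips to STORM of vinculin with Alexa Fluor 647. Draw regions inside adhesions and try DBSCAN with a radius of 17 nm and at least 15 points. Once those values suit the localisation precision and background in your controls, freeze them, and later make sure small changes do not alter your conclusion. Extract the number of clusters per adhesion area, their areas, their localisation counts and their density, meaning count divided by area. Residual inhibition should give enlarged, low-density clusters. The counts are not numbers of molecules.

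Co-stain a second set with phalloidin and for myosin IIA, and image by STED with pixels near 20 nm. For each perpendicular profile through a bundle, remove background, integrate, and divide by the full width at half maximum. Segment myosin with an unchanging threshold and find the median cluster intensity in each cell. Incomplete recovery should reduce both values.

Choose regions without knowing the arm, cover about 20 to 50 cells in each, average per cell, and make paired comparisons of donor summaries. Report adhesion length, alignment and spread area alongside as controls.

This signature has only a small evidence base, so use a pilot to learn how large a difference you can detect between arms given donor variation. Since it reflects force indirectly, claim full recovery only if micropost arrays agree.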